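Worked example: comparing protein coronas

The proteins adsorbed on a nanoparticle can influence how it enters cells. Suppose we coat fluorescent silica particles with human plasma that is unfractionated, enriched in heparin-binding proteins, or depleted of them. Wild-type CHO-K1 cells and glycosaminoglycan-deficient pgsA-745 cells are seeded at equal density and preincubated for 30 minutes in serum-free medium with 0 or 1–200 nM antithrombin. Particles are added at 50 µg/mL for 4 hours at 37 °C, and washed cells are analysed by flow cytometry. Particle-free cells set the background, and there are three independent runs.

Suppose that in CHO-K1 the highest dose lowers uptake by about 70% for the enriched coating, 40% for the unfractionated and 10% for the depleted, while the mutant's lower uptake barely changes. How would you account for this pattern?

Uptake depends on both the coating and the cell, so the first question is what else changes when antithrombin is added. It might slow endocytosis generally. To explain the result, that slowing would have to approach 70%, yet the same dose lowers uptake of depleted particles by only 10% in the same cells and barely affects the mutant. A general effect is therefore small at most.

The coatings might also differ in aggregation, settling or brightness, and the two lines in endocytic capacity. However, each percentage compares one coating in one line with its own antithrombin-free control, so these fixed differences largely cancel. Background autofluorescence would not cancel in a ratio and could hide inhibition in the dimmer mutant, but the particle-free cells allow it to be subtracted.

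The likeliest account is that heparin-binding proteins in the corona engage cell-surface glycosaminoglycans, chiefly heparan sulfate, and that antithrombin competes with this interaction. The enriched coating relies most on that route and loses about 70% of its uptake, the unfractionated coating relies on it partly, and the depleted coating enters mostly by other means. The pgsA-745 cells lack the glycosaminoglycans, so their uptake is already lower and leaves antithrombin little to block. The percentages measure the antithrombin-sensitive share of uptake, which may understate the glycosaminoglycan-dependent share if competition is incomplete at 200 nM.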